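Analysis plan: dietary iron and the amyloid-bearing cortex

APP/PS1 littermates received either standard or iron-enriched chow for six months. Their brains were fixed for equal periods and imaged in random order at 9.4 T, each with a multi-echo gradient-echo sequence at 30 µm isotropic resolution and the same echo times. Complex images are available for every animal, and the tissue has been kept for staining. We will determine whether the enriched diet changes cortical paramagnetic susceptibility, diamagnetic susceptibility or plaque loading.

A rise in paramagnetic susceptibility can be spurious when one group has larger voxels, because coarser sampling of this tissue pushes the DECOMPOSE-QSM paramagnetic component (PCS) up and the diamagnetic magnitude (|DCS|) down. Here both diet groups were acquired at 30 µm, so that cause is absent. We will compare them directly at the acquired resolution.

1. We will denoise the complex images and discard noisy late echoes, retaining the same set, at about 3–15 ms, for every animal.
2. We will unwrap the phase, remove the background field, invert each echo to a susceptibility map and run the decomposition. One set of parameters will serve all brains.
3. We will confirm that PCS plus signed DCS approximates the echo-averaged susceptibility map. This check can reveal processing errors, although passing it does not prove that the split is correct.
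4. An analyst blind to diet will outline corresponding cortical regions and exclude vessels and artifacts. For each mouse we will record mean net susceptibility, PCS, |DCS| and the diamagnetic fraction, |DCS|/(|DCS|+PCS).
5. We will detect plaques on the DCS maps and check the detections against manual labels. Loading will be plaque volume divided by region volume. Means within plaques will be tabulated separately from regional means.
6. We will estimate the difference between diets with a 95% confidence interval, accounting for shared cages and litters. Mean cortical PCS will be the primary outcome, and the other measures will be secondary.
7. We will stain corresponding sections for ferritin and amyloid, since neither magnetic component is specific to one substance.

Higher PCS in the enriched group will be reported as a difference in the tissue, and attributed to iron if the staining supports it. Loading will be described as MRI-detectable loading, because even 30 µm imaging misses small plaques and can merge neighbors.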